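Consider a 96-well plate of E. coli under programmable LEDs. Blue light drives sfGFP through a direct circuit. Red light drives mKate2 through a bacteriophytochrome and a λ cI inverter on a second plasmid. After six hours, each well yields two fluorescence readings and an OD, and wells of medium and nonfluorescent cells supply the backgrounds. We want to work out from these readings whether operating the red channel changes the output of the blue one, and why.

Start with the reading. Fluorescence is background plus a signal roughly proportional to cell density, so define P as background-corrected sfGFP divided by blank-corrected OD.

Next, list what the red circuit makes. Without red, it makes much cI and little mKate2. With red, it makes little cI and much mKate2. Neither state is an idle baseline, which is what a burden-only analysis overlooks.

As a simple working model, write

P = A × S × B.

Here A is the undisturbed response to blue, S is the fraction remaining after any cI-associated suppression, and B is the fraction remaining after reporter burden. S can fall below one even without a designed cI target, through either off-target binding or indirect physiological effects.

Hold blue at a level that gives clear expression, and divide the red-on reading by the red-off reading. A cancels, leaving

R = [S(low cI) / S(high cI)] × [B(high mKate2) / B(low mKate2)].

The first factor is expected to be at least one, and the second at most one. Thus R above one points to suppression, R below one points to burden, and R near one means either no interaction or cancellation.

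The ratio needs two distinct cI states. Measure both reporters over a grid of both lights, including zero and red near 1–2 µW/cm², since such sensors can be half activated there. Strong blue may also activate them. For pulses, use peak intensity times the fraction of time on.

To test the first factor, repeat with the same sensor and no inverter. If the red dependence disappears, the inverter is implicated. Removing it reverses the light response and may cut output severalfold, so B changes too. Keeping the inverter and deleting mKate2 should isolate S, although that check remains a proposal.

Finally, the model assumes one source of cI. Two inverters would feed one pool, making both outputs require both lights.

The evidence for suppression is narrow and gives no general size, so measure R for each pairing.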